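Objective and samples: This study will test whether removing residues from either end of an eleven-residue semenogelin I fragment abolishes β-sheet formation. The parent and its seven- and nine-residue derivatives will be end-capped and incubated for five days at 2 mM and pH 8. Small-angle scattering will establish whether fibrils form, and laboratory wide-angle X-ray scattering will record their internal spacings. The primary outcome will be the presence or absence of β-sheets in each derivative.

Outcome assignment: Infrared will determine the outcome, because fragments this short can retain β-sheets while scattering near 6 Å with no apparent 4.8 Å peak. Trifluoroacetate, which masks the amide I region, will be exchanged for chloride. One D₂O preparation per peptide will supply same-day infrared and scattering measurements, both sampling the aggregates. A strong, narrow band near 1620 cm⁻¹, or 1630–1635 cm⁻¹ for less extended sheets, will indicate β-structure. Fibrillar samples meeting this criterion will count as β-sheet fibrils, with any undetectable 4.8 Å reflection noted separately.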